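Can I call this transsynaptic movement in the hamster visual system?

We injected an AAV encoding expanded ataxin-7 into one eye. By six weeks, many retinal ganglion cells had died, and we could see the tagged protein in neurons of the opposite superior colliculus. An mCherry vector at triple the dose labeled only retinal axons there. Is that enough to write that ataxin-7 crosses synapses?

Best answer: Labeling like this can arise when vector travels down axons, escapes as they die, and transduces nearby neurons. That is a leading explanation here. Tripling mCherry leaves axons intact, so its absence downstream lends no support to protein transfer.

Mix mCherry vector with your damaging ataxin dose and compare with mCherry alone, keeping capsid, promoter, timing and total particles equal. Red collicular neurons appearing only with degeneration indicate nonspecific spread. The mechanism rests on indirect evidence, so probe those cells for transgene RNA. Meanwhile, write that you cannot distinguish protein transfer from vector transfer.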